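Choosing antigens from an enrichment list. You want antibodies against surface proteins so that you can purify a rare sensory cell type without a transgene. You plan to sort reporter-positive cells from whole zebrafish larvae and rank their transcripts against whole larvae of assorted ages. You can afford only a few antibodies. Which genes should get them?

Locate each candidate in intact larvae by in situ hybridization before ordering its antibody, because qPCR on sorted RNA cannot identify the source cells. In one sensory reporter line, pancreatic enzymes lead this kind of ranking despite GFP-versus-PE gating, possibly through co-sorting or through carry-over set against younger animals. Some real markers rank around 100 or lower. Check your own sort for elastase 2 against same-age larvae, and use those larvae as the reference. Set aside blocks from unrelated organs, search at least 150 genes for surface proteins, and fund only those seen in your cells.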